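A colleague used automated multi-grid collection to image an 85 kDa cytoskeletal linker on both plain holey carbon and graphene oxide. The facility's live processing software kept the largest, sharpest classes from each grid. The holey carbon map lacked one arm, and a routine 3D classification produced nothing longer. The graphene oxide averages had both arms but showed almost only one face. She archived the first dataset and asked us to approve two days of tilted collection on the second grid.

Our review is that the archived data deserve another look first. Selecting large classes favors the majority, and 3D classification can fail to isolate a small intact population. Neither step excludes two-armed molecules lying in the very orientations she needs.

She should retrieve every extracted particle, including the software's rejects, and take out the abundant one-armed classes. The rest should go through repeated 2D classification with more classes, until no further complete views emerge. Using the graphene oxide averages as a guide, she should save any class with secondary structure and both arms, even a thinly populated one.

If those views fill the angular gaps, she can pool the intact particles from both grids, delete duplicates and refine, checking that the second arm stays strong. This approach has little testing behind it, so her own intact fraction must guide any further untilted collection.

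Should the gaps remain, we would approve a short run at 30–35°. Tilting sacrifices signal and has mixed results, but it can improve maps of proteins this small.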